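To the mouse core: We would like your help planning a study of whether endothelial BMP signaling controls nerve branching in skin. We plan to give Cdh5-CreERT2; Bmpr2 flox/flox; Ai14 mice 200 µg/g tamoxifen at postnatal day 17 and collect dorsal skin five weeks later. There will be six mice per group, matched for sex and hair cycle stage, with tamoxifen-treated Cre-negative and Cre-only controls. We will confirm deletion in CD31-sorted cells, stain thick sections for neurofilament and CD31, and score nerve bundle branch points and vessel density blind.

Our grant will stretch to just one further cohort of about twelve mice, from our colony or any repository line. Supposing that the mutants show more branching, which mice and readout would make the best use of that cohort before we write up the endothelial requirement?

The controls cover tamoxifen and Cre toxicity, and matching hair cycle stage removes a major source of variation in skin innervation. With blind scoring as well, I would believe that extra branching came from deleting Bmpr2, so a straight repeat would buy little. I am less sure which cells would be responsible.

Confirming deletion in CD31-sorted cells shows that endothelium was hit, but any other recombined cells go out with the negative fraction. At this substantial tamoxifen dose, even modest driver activity elsewhere could delete the gene permanently. Macrophages are one possibility, and Schwann or perineurial cells would worry me more, since altered BMP signaling there could change branching directly. I don't know that your line reaches them at day 17. Simply checking the negative fraction could also falsely reassure us, because cells wrapped around axons are poorly released by skin digestion and are easily lost on the strainer.

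Intact sections avoid that loss, and you already have Ai14 in them. The difficulty is that vessels run alongside nerves, so a red sheath cell could pass for a capillary in a thick projection. The CD31-positive cells also include lymphatics, although a lymphatic contribution would only narrow an endothelial claim.

I considered spending the cohort on a Schwann cell deletion with Plp1-CreERT2. However, a negative result would dismiss only one alternative, and a positive one would not exclude an endothelial role. Reproducing the phenotype with an unrelated endothelial promoter tests your claim more directly, provided the two drivers do not share unwanted targets.

I am fairly confident the best use is six Pdgfb-iCreERT2; Bmpr2 flox/flox; Ai14 mice against six carrying that driver and Ai14 with wild-type Bmpr2. Keep the tamoxifen schedule, matching and deletion check, with blind branch counts as the primary readout and vessel density alongside. My one precaution is to map tdTomato in single confocal planes against ERG, SOX10, GLUT1 and CD45, using spare first-cohort skin before ordering and the new skin afterward, since Pdgfb can have its own targets outside vessels. If both lines increase branching and their labeling overlaps only in endothelium, I would write up the requirement.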